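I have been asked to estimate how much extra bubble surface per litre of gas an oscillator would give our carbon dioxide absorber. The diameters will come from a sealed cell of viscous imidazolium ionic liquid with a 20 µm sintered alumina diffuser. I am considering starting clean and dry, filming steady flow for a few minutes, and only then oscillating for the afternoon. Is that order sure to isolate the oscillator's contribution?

Filming steady flow last could understate the area gain, since steady bubbles can be smaller after oscillation and surface per gas volume is 6/d, using the Sauter mean diameter. So my order is right, but no, it isn't a guarantee. The diffuser might also wet gradually without pulsing, and a few minutes won't reveal that.

I'll first run steadily for the whole planned duration, let any drift level off, and record the baseline. Then I'll oscillate at matched outlet flow and calculate the gain from that baseline, keeping later steady readings separate.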